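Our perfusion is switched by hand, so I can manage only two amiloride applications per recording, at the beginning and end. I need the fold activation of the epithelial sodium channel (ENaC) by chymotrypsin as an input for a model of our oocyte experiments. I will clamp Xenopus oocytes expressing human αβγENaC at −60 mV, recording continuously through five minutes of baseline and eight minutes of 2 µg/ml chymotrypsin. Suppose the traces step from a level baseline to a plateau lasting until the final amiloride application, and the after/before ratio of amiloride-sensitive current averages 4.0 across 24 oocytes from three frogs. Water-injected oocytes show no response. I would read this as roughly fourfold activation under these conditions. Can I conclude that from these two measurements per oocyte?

With amiloride only at the ends, my first thought is what could drift in between. ENaC can run down, but you are watching the whole time. A loss of even 3% per minute would take about 14% off your five-minute baseline, and yours is level. Leak could grow, but the final amiloride application measures it right beside the plateau you are using, as the first does for the baseline. A protease-activated endogenous current should have appeared in the water-injected oocytes.

What about sodium loading, though? A current ratio reflects channel activity only if the driving force holds. One microamp for eight minutes brings in about 5 nmol of sodium, which is roughly 10 mM in half a microliter of cell water, before any pumping. At ten microamps it would approach 100 mM, so this could matter. Each doubling of internal sodium costs about 18 mV from a driving force of perhaps 60 to 120 mV. But the sodium would keep accumulating after activation, so a serious loss should make the current sag, and you have a sustained plateau. To hide that sag, continuing activation would have to cancel it closely for minutes, across oocytes with different expression levels. That seems too much of a coincidence, though a modest underestimate remains possible.

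Series resistance could compress the ratio without any sag, so let's size that too. A few hundred ohms at a few microamps costs about a millivolt. Currents large enough to lose much of the driving force that way would also load the cell quickly, which brings us back to the flat plateau.

Could the response have stopped short because the enzyme ran out? Perfusion keeps replacing it, so no, and the plateau says eight minutes was long enough for the response to settle. Cleaved channels also remain amiloride-sensitive, so the final subtraction still works. A third application in the middle would add little to what the continuous trace already shows, and 24 oocytes from three frogs is reasonable for an approximate figure.

So yes, go ahead with the two applications. If the traces look as you describe, roughly fourfold activation under these conditions is a sound input for your model.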